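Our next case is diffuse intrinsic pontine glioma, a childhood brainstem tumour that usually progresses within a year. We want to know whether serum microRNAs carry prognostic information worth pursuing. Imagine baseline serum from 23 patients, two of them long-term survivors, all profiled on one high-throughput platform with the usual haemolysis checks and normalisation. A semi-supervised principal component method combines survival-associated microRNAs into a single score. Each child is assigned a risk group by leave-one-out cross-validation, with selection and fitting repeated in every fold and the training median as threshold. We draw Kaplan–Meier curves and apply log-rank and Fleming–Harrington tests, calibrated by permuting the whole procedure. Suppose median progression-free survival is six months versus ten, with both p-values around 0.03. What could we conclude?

It helps to ask what this analysis would produce if serum carried no prognostic information. Selecting among many microRNAs would still give convincing training fits, and even cross-validated groups would sometimes separate. However, you repeat selection, fitting and thresholding without the held-out child, then permute the entire procedure. Chance alone should therefore give separation this strong only about 3% of the time.

Could the two long survivors be responsible? These tests use the order of events, so surviving five years counts no more than being last to progress at eighteen months. The pair could influence microRNA selection and the tails of the curves, particularly if the Fleming–Harrington weights favour late events, but they are present in every permutation too. In groups of eleven or twelve, two children shift a median by only a rank or so, and are unlikely to create a four-month gap unaided. Rerunning without them is informative, but look at the separation, since losing two patients could push p above 0.05 even with a real effect.

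The platform also measures microRNAs from blood cells and other tissues, as well as any from the tumour. Your haemolysis checks address the most obvious contaminant. Steroid treatment or general condition could contribute, which would affect the score's biological meaning and added clinical value without making the association false.

You can conclude that there is preliminary evidence of prognostic information in baseline serum, and that it is worth pursuing. The six versus ten month difference is imprecise, and the two tests are closely related views of the same data. The result does not establish a definitive microRNA list or a tumour origin. I would fit and lock the score on all 23 children, then test it in an independent cohort alongside age, histone mutation status and steroid use.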